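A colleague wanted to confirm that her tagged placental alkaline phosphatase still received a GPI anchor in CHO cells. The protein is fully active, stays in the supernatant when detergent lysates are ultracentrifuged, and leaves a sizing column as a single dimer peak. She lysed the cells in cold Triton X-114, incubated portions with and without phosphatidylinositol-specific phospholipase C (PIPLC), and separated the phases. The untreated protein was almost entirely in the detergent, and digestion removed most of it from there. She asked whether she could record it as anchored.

She can, and the assay needs no changes.

This test becomes misleading when a protein aggregates. Clumps probably bury the lipid, so a sizeable share of anchored molecules can stay aqueous without any enzyme and appear unanchored. Such a lysate needs denaturing in 3 M guanidine before the first separation. That separation is then used to remove the guanidine, since PIPLC can still fail at about 0.5 M.

Her phosphatase, however, is an active, soluble dimer, and the untreated sample already enters the detergent almost completely. There is no hidden pool to expose. Guanidine would only add handling and a chance of inhibiting the digestion.

She should read the blot in the ordinary way. Entry into detergent would prove little alone, because transmembrane proteins go there too, but loss from that phase after PIPLC is evidence of a GPI anchor. The aqueous band need not gain as much as the detergent band loses, as delipidated protein can bind PVDF poorly. She can present equal proportions of the four fractions and report that the tagged protein is anchored.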